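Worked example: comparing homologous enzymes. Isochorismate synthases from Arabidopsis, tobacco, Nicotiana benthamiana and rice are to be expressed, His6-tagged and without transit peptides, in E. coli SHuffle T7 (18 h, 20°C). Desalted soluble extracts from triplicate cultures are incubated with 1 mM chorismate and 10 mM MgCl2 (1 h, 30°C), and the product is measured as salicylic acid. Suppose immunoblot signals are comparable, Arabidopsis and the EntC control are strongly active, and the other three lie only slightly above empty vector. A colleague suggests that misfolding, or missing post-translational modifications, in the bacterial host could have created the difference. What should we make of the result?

The readout responds to salicylic acid, whereas these enzymes make isochorismate, so it depends on a subsequent chemical or enzymatic conversion. Strong signals from Arabidopsis and EntC show that this conversion works. Host isochorismate synthases and chorismate breakdown can contribute background, which the empty vector measures, while desalting removes most pre-existing metabolites. Host enzymes can also consume substrate or product, but should do so similarly in every extract. Hiding three strong activities would require large losses specific to those extracts, which is unlikely. A completely inactive protein would give the empty-vector value, so the slight excesses indicate weak activity at most.

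Missing modifications would have to be essential for three homologues yet unnecessary for a fourth. This is a magnesium-dependent reaction with no established need for an activating modification. Plastid enzymes do not generally require secretory glycosylation, and the transit peptides have already been removed. The Arabidopsis result makes this explanation weaker still.

Misfolding is harder to exclude, because an immunoblot detects inactive protein too, and the oxidising SHuffle cytoplasm could introduce unwanted disulfides into stromal proteins. However, most of each of the three proteins would have to be inactive while remaining soluble at levels comparable to the Arabidopsis enzyme. Expression at 20°C, comparable soluble signals and successful production of a close homologue all count against that, although the two Nicotiana proteins are similar enough to share a problem.

The likeliest reading is that the Arabidopsis enzyme really is much more active than the other three under these conditions. The colleague's suggestion is possible, but nothing observed specifically supports it. The result should be reported as a difference between recombinant enzymes, without precise fold values from a single endpoint near background. Extending the claim to plants would call for expressing all four in a common plant host and comparing activity per amount of enzyme.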